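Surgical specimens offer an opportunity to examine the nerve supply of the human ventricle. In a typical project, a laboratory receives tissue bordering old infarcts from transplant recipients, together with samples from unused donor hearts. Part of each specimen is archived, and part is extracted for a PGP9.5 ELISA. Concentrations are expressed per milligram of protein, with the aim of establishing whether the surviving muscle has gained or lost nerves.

An extract assay cannot settle this question, however specific its antibodies. PGP9.5 is the deubiquitinase UCHL1, which is present in cardiomyocytes as well as axons. In mice, muscle contributes around three quarters of the healthy total and accounts for the increase after infarction. Human myocytes near infarcts also express it, so a high concentration is compatible with nerve loss. The mouse estimate is tentative and the human baseline share is unknown. Establishing it would require denervated reference tissue.

Use the archived material for microscopy. Select sections matched for region, depth and orientation, and combine PGP9.5 staining with cardiac troponin T and tyrosine hydroxylase. Set thresholds against myocyte staining in both patients and donors, retaining only fiber-shaped profiles outside the muscle cells. Calculate density as fiber area divided by myocardial area, average it for each heart, and express it relative to the donor mean.

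Verify that the masks omit positive myocytes and that tyrosine hydroxylase supports the finding. Include myocyte size, because enlarged cells dilute fiber density. Present the ELISA values as total myocardial UCHL1.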